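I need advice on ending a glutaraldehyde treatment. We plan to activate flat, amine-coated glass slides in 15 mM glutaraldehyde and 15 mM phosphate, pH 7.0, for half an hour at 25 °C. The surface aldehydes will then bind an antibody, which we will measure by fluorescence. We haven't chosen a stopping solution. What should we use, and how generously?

Wanting a quick stop usually leads people to a large excess, and excess can backfire when it also supplies something inhibitory. Lysine hydrochloride, for instance, forms colour with glutaraldehyde more slowly at 200 mM than at 50 mM, probably because of its salt.

That problem requires a quenching reaction to slow down, and you won't have one. An amine would cap the very aldehydes that your antibody needs, so you must stop by rinsing. Extra rinse volume simply dilutes the free glutaraldehyde further, and flat glass has no interior to hold it.

Be as generous as is convenient. Lift the slides out, drain them, and pass them through three or four large baths of plain phosphate buffer with agitation. Then apply the antibody promptly in amine-free buffer.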